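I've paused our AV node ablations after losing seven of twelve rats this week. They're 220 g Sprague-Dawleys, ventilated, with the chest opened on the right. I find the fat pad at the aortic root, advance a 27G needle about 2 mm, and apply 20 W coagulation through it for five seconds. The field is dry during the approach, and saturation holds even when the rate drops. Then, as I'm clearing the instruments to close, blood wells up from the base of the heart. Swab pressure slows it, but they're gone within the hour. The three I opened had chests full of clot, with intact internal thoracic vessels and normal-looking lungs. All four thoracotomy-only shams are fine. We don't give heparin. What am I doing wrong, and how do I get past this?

Most likely the energized needle is sticking to the myocardium and tearing it on withdrawal. Lasting block doesn't require penetration, so switch to surface ablation.

Also check for perforation of the aortic root or adjacent atrial wall. In a fresh carcass, gently inject dyed saline retrogradely into the aorta, then into the right atrium, to locate the leak. A torn track suggests sticking, a clean puncture implicates trajectory or depth, and a charred crater implicates energy.

Rehearse on cadavers with a polished, blunt tip about 0.8 mm across, resting it gently between the fat pad and aorta, angled away from the aorta. A 2 mm tip usually touches the aorta and causes fatal bleeding. Your 20 W for five seconds is a reasonable starting point.

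Results vary between labs, so after veterinary review, restart with two or three rats and confirm that block lasts with weekly ECGs. Stop burning at sustained block, lift the tip with power off, and watch for ten minutes. If bleeding recurs, check tip smoothness and aortic clearance, then consider His-guided catheter ablation.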